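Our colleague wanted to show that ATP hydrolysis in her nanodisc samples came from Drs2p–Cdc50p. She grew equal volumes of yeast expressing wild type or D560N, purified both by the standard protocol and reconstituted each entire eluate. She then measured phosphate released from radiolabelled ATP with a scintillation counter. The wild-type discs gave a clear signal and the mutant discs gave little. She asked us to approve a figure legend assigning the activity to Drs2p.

That legend could mistake missing protein for disabled protein. D560N sharply lowers expression of Drs2p and Cdc50p, so the mutant discs probably contain little complex and little of anything that accompanies it. Sensitive counting cannot identify which enzyme is missing.

She should repeat the experiment with E342Q, which blocks dephosphorylation while preserving Cdc50p binding and normal yield. Because the D560N deficit has no established fold value, she should blot both subunits from equal culture equivalents beside wild-type dilutions. Comparable protein in the discs, without lipid-stimulated hydrolysis, would support her legend.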